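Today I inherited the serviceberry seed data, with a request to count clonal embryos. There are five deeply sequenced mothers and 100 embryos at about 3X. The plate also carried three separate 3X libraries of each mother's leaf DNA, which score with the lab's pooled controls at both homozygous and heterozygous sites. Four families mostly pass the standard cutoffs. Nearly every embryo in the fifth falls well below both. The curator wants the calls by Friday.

Can I take the fifth family at face value? A family can fail spuriously when its mother's genotype produces unusually high mismatch in shallow libraries. In that case her own DNA, run like an embryo, would score low as well. Here all five mothers already have independent libraries at embryo depth on the same plate, and they agree with the pool. The fifth mother's baseline is ordinary, so I'll use the standard cutoffs.

I'll confirm that each embryo has at least 50 filtered sites of each kind and then read the two scores together. Those passing both go down as probable clones, although a selfed unreduced egg could pass too. Failure at heterozygous sites alone suggests selfing. Failure at homozygous sites alone suggests an outcrossed unreduced egg or a genetically similar pollen parent. Those failing both, including nearly all of the fifth family, go down as outcrossed.

I'll flag borderline embryos as usual, since roughly one true clone in twenty misses each cutoff. The curator can have the counts on Friday, with the fifth tree's sampled seeds reported as predominantly sexual.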